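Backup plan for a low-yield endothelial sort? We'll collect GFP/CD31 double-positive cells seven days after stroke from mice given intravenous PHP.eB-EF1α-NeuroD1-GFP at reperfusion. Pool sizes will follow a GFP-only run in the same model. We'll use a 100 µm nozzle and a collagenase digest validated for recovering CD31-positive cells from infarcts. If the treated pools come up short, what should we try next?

Best answer: People will tell you to change the digest, but yours is already validated on this tissue. Consider where your expected yield comes from, which is a run with different cargo. Labeled populations can shift with the payload alone, and a perfectly good isolation then looks like a failure.

In this system the reporter's green cells are about half endothelial at day 7, and NeuroD1's are nearer 1%. Nobody has established why, and the numbers are rough, but your assumed fraction could be fifty times too high. Tuning the sorter would just use up mice.

The next thing to try, ideally beforehand, is a pilot of NeuroD1-GFP itself in stroke mice, because sharing a capsid and promoter doesn't mean sharing target cells. Measure green cells recovered per mouse and their endothelial fraction, budgeting on 1% until you know. Divide the cells required by the product of those two values. If that demands too many animals, sort on CD31 regardless of GFP and measure NeuroD1 RNA and vector genomes in what you collect.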